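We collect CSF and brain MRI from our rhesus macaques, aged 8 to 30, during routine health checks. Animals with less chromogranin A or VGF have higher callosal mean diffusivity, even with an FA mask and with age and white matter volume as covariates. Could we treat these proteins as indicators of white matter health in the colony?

Ventricle size can affect both measurements, because more fluid may dilute proteins and also raise diffusivity in bordering voxels. Your mask and covariates leave that possibility open.

Regress ventricular volume on intracranial volume, then add the standardized residual to your model. Using the same monkeys, compare each protein's slope and confidence interval before and after. If a slope holds, the link is independent of ventricle size. If it drops substantially, you cannot separate it from enlargement, which may include real atrophy. The evidence is thin and from humans, so check both proteins yourself.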